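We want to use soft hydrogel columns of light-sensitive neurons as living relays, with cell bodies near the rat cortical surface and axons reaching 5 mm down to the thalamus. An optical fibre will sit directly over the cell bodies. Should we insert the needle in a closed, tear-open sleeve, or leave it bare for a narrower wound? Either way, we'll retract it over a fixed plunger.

Light penetration, the common worry in optogenetics, is taken care of by having the fibre right above the cells.

What separates your options is whether the bore is exposed on the way down. A hollow shaft moving through soft matter tends to swallow some, at the expense of the space occupied by its payload. With the bare needle, brain can enter even a 420 µm bore and compress the column against the plunger. Your relay might no longer span cortex to thalamus, and you could blame its silence on poor synapse formation.

I'd choose the sleeve. It adds about 150 µm to the track diameter, and its support is limited and qualitative, but your device depends on its length. Make it from tubing that only just clears the needle, long enough to grip above the skull. Heat-seal the tip, trim to 0.5 mm of seal, and make three cuts through that, in line with the shaft. Practise in gel until it stays shut going in and yields to a light pull. In surgery, slide a sterile one over the loaded needle, descend through opened dura, and fix the needle. Tear the sleeve by pulling upward before you retract over the plunger.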